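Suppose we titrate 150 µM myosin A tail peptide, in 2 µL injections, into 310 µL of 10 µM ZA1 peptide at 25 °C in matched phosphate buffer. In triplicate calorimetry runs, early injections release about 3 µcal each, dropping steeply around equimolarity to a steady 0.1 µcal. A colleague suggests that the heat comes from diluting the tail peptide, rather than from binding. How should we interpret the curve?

Each injection delivers 2 µL of 150 µM tail peptide, or 0.3 nmol. The cell holds 310 µL of 10 µM ZA1, or 3.1 nmol, so equimolarity arrives after about ten injections.

Could dilution supply the heat? Every injection dilutes the same amount of peptide into matched buffer, and the tail peptide concentration in the cell remains far below that in the syringe. Dilution heat should therefore stay nearly constant or drift gently. It has no reason to collapse just when the amount added equals the amount of ZA1. Binding does exactly that, because the free sites run out.

The late injections also tell us how large the dilution heat is. They still involve dilution and mixing, but almost no new binding, and they release only 0.1 µcal. That is about 3% of the early signal, far too little to explain it.

Subtracting this plateau leaves about 2.9 µcal per early injection. If nearly all of the 0.3 nmol binds, the enthalpy is roughly −10 kcal/mol. The steep transition indicates a dissociation constant well below the 10 µM cell concentration, probably submicromolar, and a one-site fit to the corrected heats will give its value.

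The curve shows reproducible, saturable, exothermic binding of the myosin A tail to ZA1 at about 1:1 stoichiometry, with dilution contributing only a small background.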